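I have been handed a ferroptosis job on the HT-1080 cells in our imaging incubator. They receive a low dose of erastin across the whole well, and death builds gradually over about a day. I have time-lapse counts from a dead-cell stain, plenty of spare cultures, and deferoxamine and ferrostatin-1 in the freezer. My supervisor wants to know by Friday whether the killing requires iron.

My first thought is whether deferoxamine will get to the relevant iron. It can fall short when light abruptly strips GPX4 from selected cells. There it may shield the neighbors while the triggered cells die, despite hours of pretreatment, and I would want 100 µM 2,2′-bipyridyl because it crosses membranes.

But my trigger is erastin, acting over a day. This is the slow, drug-induced ferroptosis that deferoxamine commonly blocks, so I will run the ordinary experiment.

1. I will seed all wells at the density used for the existing movies, since crowding changes sensitivity to ferroptosis.
2. I will set up vehicle, erastin alone, erastin with 100 µM deferoxamine, and deferoxamine alone, matching solvent throughout. The last condition will tell me whether a day of chelation is itself harmful. If so, I will lower the dose.
3. I will also combine erastin with 5 µM ferrostatin-1 to confirm that the death involves lipid peroxidation.
4. I will add the inhibitors together with erastin and keep them there for the entire recording.
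5. I will count dead and total cells at each time point. Chelation can slow growth, so raw dead-cell counts could exaggerate protection. Every cell receives the drug, which means I can treat each well as one population.
6. I will plot percent death against time and compare areas under the curves across three independent platings.

If both inhibitors suppress death, I will report support for iron-dependent ferroptosis. Chelator results are not uniform from lab to lab, so I need to see that protection in our own wells before claiming it, and I would not treat a failed rescue as proof that iron is irrelevant. Nothing about this setup calls for ordering another reagent. I can seed the first plate this afternoon.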